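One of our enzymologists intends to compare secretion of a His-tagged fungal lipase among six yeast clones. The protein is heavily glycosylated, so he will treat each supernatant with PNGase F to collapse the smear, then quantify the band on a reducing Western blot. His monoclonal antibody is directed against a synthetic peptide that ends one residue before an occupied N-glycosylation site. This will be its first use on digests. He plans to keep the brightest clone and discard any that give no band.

The plan needs one control blot before any clone is discarded. It assumes that an antibody able to bind a bare peptide must detect the deglycosylated protein, and that does not always hold. AP33, which needs no glycan, detects soluble hepatitis C E2 of strain H77 on reducing blots, yet loses it after PNGase F treatment while the protein remains visible with Coomassie.

PNGase F leaves aspartate where the glycosylated asparagine was, and such a change beside the AP33 epitope is a possible cause, with poor transfer another. Whether the lipase antibody behaves similarly is an open question, but an occupied site next to its epitope is reason enough to check. He should start as follows.

1. He should choose a supernatant that gives a clear signal without digestion and divide it into untreated, mock-digested and PNGase F-treated portions. The mock receives all the same heating and buffers.
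2. He should run two identical sets on one gel and transfer them without staining the gel.
3. He should cut the membrane and probe one half with the peptide antibody and the other with anti-His.
4. If there is enough lipase to stain, he should run a separate Coomassie gel with an enzyme-only lane. PNGase F runs near 35 kDa and could be confused with a product of similar size.

If both antibodies show a strong shifted band, his original plan stands. If only the peptide antibody loses it, recognition has failed, and anti-His is the first thing to try for the screen. If both lose it, the stained gel will help distinguish protein lost in the tube from trouble at the blotting stage. A weak mock lane would point to the incubation itself.

He should keep all six clones for now and rank them with a probe that demonstrably detects the digested lipase.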